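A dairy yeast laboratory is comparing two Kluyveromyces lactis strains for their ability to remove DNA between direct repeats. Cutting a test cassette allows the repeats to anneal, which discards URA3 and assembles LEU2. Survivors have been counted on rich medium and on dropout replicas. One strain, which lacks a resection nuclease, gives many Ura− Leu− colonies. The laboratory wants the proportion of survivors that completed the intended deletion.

Scoring Leu+ requires both assembling LEU2 and growing in time. Completed deletions can therefore fall among the P Ura− Leu+ colonies or the D double negatives, and counting only P could miss all of D.

Sequence junctions from at least 10–20 double negatives per strain, taken from rich medium. If a fraction f has intact LEU2 without the intervening DNA, the completed proportion among N survivors is (P + fD)/N, before correcting for uninduced background. Evidence for such hidden products is limited, so measure f and give its binomial interval.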